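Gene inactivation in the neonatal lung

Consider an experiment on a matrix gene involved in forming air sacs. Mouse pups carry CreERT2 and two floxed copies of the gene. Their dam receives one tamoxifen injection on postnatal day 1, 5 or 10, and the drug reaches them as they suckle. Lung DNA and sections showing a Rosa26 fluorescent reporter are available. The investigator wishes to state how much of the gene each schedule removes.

Each schedule requires its own measurement at the target locus. Reporters need not track the gene, and weight adjustments can badly mislead. For kidney Pkd1, measured deletion can shrink from tens of percent in the first two days to about 1% in the second week. Support for that pattern is limited, and lung may differ, so it serves only as a reason to pilot every age.

Collect several litters per age and perform duplex digital PCR with one amplicon between the loxP sites and one beyond them. Divide the internal/external ratio by its wild-type value, subtract the result from one, and multiply by 100. Undeleted controls define the smallest detectable percentage.

Excision does not necessarily destroy DNA. The released circle may persist and amplify, making deletion appear lower. A calibrated assay for the recombined chromosomal junction is therefore needed at all three ages. Until the pilot shows otherwise, provide enough day 10 DNA to count 100 junction positives at 1% deletion or less, which gives about 10% counting error.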